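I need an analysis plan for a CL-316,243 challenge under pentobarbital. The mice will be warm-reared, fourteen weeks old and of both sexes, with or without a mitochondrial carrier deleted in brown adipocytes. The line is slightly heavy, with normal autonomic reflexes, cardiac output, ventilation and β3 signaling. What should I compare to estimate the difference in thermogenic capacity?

Any model will assign the whole genotype effect to my target, so I should ask whether the alteration removes anything else that the response needs. If so, I'd be adding two defects together. That is the danger in mice with body-wide sympathetic loss, where pentobarbital can produce a large deficit despite normal fat, probably because they cannot sustain oxygen delivery.

But that requires one group to be less able to support its circulation and breathing. Both of mine have working reflexes, hearts and lungs, which is when pentobarbital is a reasonable choice.

I'll keep the usual assay. For each mouse, I'll average energy expenditure over a common window of sustained response and subtract the settled baseline. Then I'll fit genotype, sex and their interaction, with body mass as a covariate, and compare genotypes within each sex.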